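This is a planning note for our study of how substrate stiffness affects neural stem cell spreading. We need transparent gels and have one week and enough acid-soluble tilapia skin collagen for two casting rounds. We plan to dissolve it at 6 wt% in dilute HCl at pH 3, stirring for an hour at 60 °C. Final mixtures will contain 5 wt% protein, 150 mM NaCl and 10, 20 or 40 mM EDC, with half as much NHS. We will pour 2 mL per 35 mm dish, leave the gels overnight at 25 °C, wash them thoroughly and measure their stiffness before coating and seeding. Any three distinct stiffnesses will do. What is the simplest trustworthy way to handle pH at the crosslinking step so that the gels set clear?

My first thought is that collagen forms cloudy fibrils as it approaches neutrality, which argues for keeping it acidic. But will this still be native collagen? Tilapia collagen in acid unfolds at roughly 30 to 35 °C, so after an hour at 60 °C I expect gelatin. Some helices may reform on cooling, but ordered fibrils are unlikely, and the main reason to stay acidic disappears.

Could I leave it at pH 3 anyway? There the amines are almost entirely protonated and EDC hydrolyzes quickly, so the mixture could stay clear and never set. Around pH 5.5 to 6, activation and coupling both work reasonably well.

Gelatin can turn hazy near its isoelectric point, but 150 mM NaCl should largely suppress that. Adjusting with NaOH alone is tempting, yet the pH could then drift differently at each EDC dose. MES limits this without the side reactions of acetate or phosphate.

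I also wonder whether the doses will separate. At roughly 0.3 mmol of amine per gram, 50 g/L × 0.3 mmol/g gives 15 mM amine, so the upper two could converge. Hydrolysis wastes some EDC, however, and any three stiffnesses will do, so I would keep them. A weak gel could also owe its firmness to physical helices, passing a room-temperature test and then softening in the incubator.

I would cool the solution to about 30 °C, add MES to give 50 mM final, and adjust the whole batch to pH 5.5 with NaOH while stirring. Then I would split it, mix in fresh NHS followed by EDC, and pour promptly. I am fairly confident this will give clear, crosslinked gelatin gels, and less sure of their stiffness spacing. My one precaution is to judge clarity and stiffness after equilibration in medium at 37 °C, keeping the second casting for adjusting doses.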